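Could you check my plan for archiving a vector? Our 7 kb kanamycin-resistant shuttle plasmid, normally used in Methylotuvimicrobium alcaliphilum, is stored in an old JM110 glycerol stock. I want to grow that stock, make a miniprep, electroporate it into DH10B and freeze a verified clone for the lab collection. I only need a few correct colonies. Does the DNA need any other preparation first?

Your miniprep can go straight in. The source host becomes a concern when the recipient is M. alcaliphilum, where plasmid from Dcm⁻ or Dam⁻ Dcm⁻ E. coli can leave the plates empty. Your recipient is DH10B, a restriction-deficient cloning strain that accepts plasmid with or without Dam and Dcm marks, so remaking the DNA would gain you nothing. Electroporate a few nanograms of clean plasmid, recover for an hour in SOC at 37 °C, and select on kanamycin. Check two or three colonies by restriction digest, and freeze a correct one in glycerol.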